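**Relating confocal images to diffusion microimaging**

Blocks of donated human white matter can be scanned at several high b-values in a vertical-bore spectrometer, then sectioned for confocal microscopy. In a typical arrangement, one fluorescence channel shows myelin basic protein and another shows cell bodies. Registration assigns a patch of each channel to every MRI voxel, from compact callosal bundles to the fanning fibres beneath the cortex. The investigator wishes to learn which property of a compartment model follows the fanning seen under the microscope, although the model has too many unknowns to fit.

The analysis depends chiefly on entering all the microscopy measures into one regression. Whichever microscope is used, fanning regions tend to be poorer in myelin. Fanning and a reduced axonal fraction both weaken anisotropy, but only the latter alters the direction-averaged signal. When fanning is the sole predictor, it inherits a little of that alteration, and a little is enough. The expected outcome is a firm but misleading attribution to extra-axonal space gained at the expense of axons.

Begin by extracting labelled area fraction and structure tensor dispersion from each channel and tabulating their correlations. Express each diffusion shell as two rotational invariants, l=0 for the mean and l=2 for anisotropy. With these as Y, solve Y = Xβ, where X holds a constant and every centred microscopy measure. The constant's coefficients describe the baseline. Multiply each slope by its measure's span between percentiles 0.1 and 99.9 to obtain Δy, and resample voxels with replacement to estimate its covariance C.

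Next, simulate roughly 20,000 tissues from priors appropriate to fixed human white matter. Perturb the parameters in turn, balancing any rise in one fraction with a fall in another. Model the mean μ and covariance Σ of the resulting derivatives as functions of baseline. A candidate's score is the density of Δy under N(aμ, a²Σ + C), integrated over amplitudes a of either sign. Dividing by the total gives probabilities.

These probabilities are only relative. Accept a winner after overlaying its prediction on the measurements and examining the chi-squared distance, and otherwise leave the effect unexplained. For dispersion, all the mean terms should stay close to baseline.

Experience with this procedure is limited, so compare it with single-predictor fits to see whether shared variance matters in your blocks. Unlabelled structures and simultaneous changes in several parameters lie outside its reach.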